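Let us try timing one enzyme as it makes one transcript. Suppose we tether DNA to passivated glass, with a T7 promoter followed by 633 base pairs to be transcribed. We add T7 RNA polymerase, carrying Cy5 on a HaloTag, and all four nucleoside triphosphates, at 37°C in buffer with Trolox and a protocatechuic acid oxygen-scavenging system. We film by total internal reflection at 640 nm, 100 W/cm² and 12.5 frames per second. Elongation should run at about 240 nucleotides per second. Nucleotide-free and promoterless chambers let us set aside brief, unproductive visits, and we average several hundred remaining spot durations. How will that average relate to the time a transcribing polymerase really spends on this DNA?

Your camera records how long an emitting Cy5 stays near the glass, so the question is whether anything besides polymerase departure ends a spot. Elongation should take 633/240, or about 2.6 seconds. That is 33 frames, so frame rounding matters little.

Bleaching is the obvious competitor. To shorten a roughly three-second event by 20% on average, the dye would need a lifetime of only about six or seven seconds. With oxygen scavenging and Trolox, which also suppresses blinking, I would roughly expect tens of seconds or more at this intensity. A 30-second lifetime would cost about 5%. You can confirm this with immobilised labelled polymerase under the same illumination.

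The enzyme could also dim as it moves through the evanescent field. However, the transcribed DNA is only about 215 nm long when fully stretched, and a flexible tether generally stays much closer to the glass. I would expect some change in brightness rather than disappearance.

Finally, a stuck or idle enzyme also makes a spot. If nothing were transcribing, though, the durations should resemble those in your control chambers, without a nucleotide- and promoter-dependent population lasting a few seconds. Those controls address this reasonably well.

Your average should therefore be a good estimate of the real residence time, probably low by only a few percent. Expect around three seconds, or somewhat longer, because residence includes initiation and release as well as the 2.6 seconds of elongation. Dividing 633 by that average would accordingly underestimate the elongation rate somewhat.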